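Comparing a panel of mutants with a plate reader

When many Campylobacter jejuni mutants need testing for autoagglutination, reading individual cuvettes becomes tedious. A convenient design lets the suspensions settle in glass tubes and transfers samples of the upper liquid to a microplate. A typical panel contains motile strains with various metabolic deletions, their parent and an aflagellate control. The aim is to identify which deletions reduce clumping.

The sensitivity of this screen depends on the medium in which the cells settle. Partly impaired strains may clear as fully as the parent in phosphate-buffered saline or plain Mueller-Hinton broth, leaving no difference for any instrument to detect. Widely separated controls do not exclude this problem. Mueller-Hinton broth supplemented with 0.002% Tween-20 can bring such defects into view.

Prepare triplicate 5 mL suspensions in this medium at a cuvette OD600 of 1.0. Remove the upper 1 mL at once, and again after 24 undisturbed hours at room temperature. On each occasion, load equal volumes into wells and subtract a matching blank. Score each tube as 100 × (initial OD − later OD) / initial OD. Rank strains on this value, because differences may fade by 48 hours.

The detergent's benefit is not established for mutants generally, so first pilot part of the panel in all three media and report each. Confirm candidates with independent clones, complementation and electron microscopy. Strains that score normally may still have abnormal flagella.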